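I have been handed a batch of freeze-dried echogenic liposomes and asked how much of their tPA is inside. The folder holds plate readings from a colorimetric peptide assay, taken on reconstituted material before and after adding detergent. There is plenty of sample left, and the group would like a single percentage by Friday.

A quick subtraction could label enclosed tPA as external, since the peptide may reach it without lysis. I need PAI-1, an inhibitor too bulky to follow. I'll divide the intact rate with excess PAI-1 by the intact rate without it and multiply by 100. I mustn't mistake that leftover activity for poor inhibition. It is my answer, provided detergent plus PAI-1 nearly erases it.

Not every lab sees such free substrate access, so I'll check whether detergent boosts my liposomes more than it boosts free tPA. If so, my percentage will read low.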